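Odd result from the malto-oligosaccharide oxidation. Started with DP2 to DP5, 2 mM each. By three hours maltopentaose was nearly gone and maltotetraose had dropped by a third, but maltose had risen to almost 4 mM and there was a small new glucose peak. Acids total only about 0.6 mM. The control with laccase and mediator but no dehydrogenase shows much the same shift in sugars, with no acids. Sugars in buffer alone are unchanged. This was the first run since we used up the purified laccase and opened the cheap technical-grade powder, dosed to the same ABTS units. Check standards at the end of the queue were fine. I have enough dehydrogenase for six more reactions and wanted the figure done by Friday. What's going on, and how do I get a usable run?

Your technical-grade laccase almost certainly contains an amylase. It is cutting maltopentaose mainly into maltose and maltotriose, and attacking maltotetraose more slowly. The same shift without dehydrogenase points to the powder, and matching ABTS units does nothing to control side activities.

Don't spend any more dehydrogenase until you have a laccase that leaves the sugars alone. In order of preference, these are your options:

- Borrow or order purified laccase today, since that is the surest route and keeps the run comparable with earlier ones.
- Clean up the powder by anion exchange. For a typical acidic fungal laccase, desalt into 20 mM Bis-Tris at pH 6.5 and elute with 0 to 0.5 M NaCl. Screen the ABTS-positive fractions individually because amylase may overlap, and desalt again because chloride inhibits laccase. A spin concentrator won't separate them.
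- Leave out the laccase and supply an acceptor your enzyme uses in excess. For 8 mM total sugar, about 10 mM fresh benzoquinone is a reasonable start. Keep it dark and check that it doesn't disturb the chromatography.

Acarbose is a less attractive shortcut, because it inhibits amylases unevenly and is itself a reducing oligosaccharide that your dehydrogenase may oxidize.

Test each candidate laccase at its working dose with mediator and 2 mM maltopentaose for the full reaction time. Accept it if there is less than about 5% loss and no new maltose or maltotriose. Include the untreated powder as a positive control.

Then use one reaction as a pilot, three for the figure, and keep two in reserve. Sample at 0, 0.5, 1, 2, 3 and 6 hours and overnight in the pilot, since 0.6 mM acid is under 8% conversion and you may need longer. Halving the volumes will stretch the enzyme further. If you have no clean laccase by Wednesday, go with the excess acceptor. Leave the current run out of the figure, because hydrolysis has obscured any chain-length preference.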